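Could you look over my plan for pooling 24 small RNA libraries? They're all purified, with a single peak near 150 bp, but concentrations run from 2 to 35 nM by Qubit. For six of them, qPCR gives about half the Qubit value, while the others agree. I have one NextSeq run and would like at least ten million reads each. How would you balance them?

I would pool equimolar using the qPCR values for all 24. qPCR counts molecules with both adapters, which are the ones that cluster, whereas Qubit counts all double-stranded DNA. The six discrepant libraries therefore get about twice the volume that Qubit would suggest.

First, check that the qPCR values are size-corrected to 150 bp. If those six shared a plate or dilution series, repeat them from fresh 1:10,000 and 1:100,000 dilutions alongside two that agreed. If the gap persists and the dilutions agree, trust the qPCR.

- Take 20 fmol of each library. The volume in microlitres is 20 divided by the concentration in nM, so a 2 nM library needs 10 µl and a 10 nM library needs 2 µl.
- Dilute anything stronger to 10 nM in 10 mM Tris with 0.05% Tween 20, so you never pipette less than 2 µl.
- Quantify the finished pool by qPCR. If it is too dilute for your loading protocol, concentrate it with 1.8 volumes of AMPure and measure again.
- Confirm that the indexes are unique and suit two-colour chemistry, and add about 5% PhiX, or more if your kit advises it.
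- Use your library kit's recommended loading concentration, starting at the low end on a 500/550 because short libraries cluster efficiently.

The flow cell matters most. A NextSeq 500/550 high-output run gives up to 400 million reads, or roughly 14 to 15 million per library after PhiX and unassigned reads. A P2 on the 1000/2000 is comparable, while mid-output, at 130 million, is too small. Single reads of 50 to 75 bases suit most kits.

That leaves room for a library to fall about 30% below average. If ten million is a strict minimum, or means mapped reads, use a P3 if available, or run the pool on a MiSeq Nano first and rebalance from the counts. Keep some of each library back for that adjustment.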